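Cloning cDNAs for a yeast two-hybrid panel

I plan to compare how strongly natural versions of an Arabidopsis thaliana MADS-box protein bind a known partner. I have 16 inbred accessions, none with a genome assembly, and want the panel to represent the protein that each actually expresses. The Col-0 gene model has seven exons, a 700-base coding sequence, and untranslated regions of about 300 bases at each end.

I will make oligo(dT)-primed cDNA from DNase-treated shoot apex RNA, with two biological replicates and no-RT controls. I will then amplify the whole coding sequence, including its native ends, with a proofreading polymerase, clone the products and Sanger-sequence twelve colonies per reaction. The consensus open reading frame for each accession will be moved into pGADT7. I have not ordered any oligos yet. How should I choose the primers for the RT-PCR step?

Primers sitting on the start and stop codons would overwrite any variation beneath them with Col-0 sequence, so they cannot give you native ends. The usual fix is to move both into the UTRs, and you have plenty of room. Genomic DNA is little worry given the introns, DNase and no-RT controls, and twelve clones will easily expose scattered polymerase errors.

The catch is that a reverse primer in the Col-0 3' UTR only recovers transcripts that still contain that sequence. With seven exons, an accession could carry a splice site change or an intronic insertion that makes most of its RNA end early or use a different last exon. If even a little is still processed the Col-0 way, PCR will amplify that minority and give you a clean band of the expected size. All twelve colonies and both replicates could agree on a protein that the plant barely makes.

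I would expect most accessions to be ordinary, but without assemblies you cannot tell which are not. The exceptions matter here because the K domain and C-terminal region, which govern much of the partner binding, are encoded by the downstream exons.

The same argument applies at the 5' end, where the first coding exon normally carries the MADS domain. What if an accession has a second copy of that exon, or of the whole gene, with a different UTR? Inbreeding would not remove it. A mismatch or insertion could make one transcript amplify poorly while the other supplies a convincing band, so the consensus might reflect your choice of primer. More colonies would only repeat that bias.

The way to expose this risk is to change the primer and see whether the answer changes. Amplify every accession in two separate reactions, using nonoverlapping forward primers near the start codon and farther up the 5' UTR. Share one reverse primer close behind the stop codon, reserving 3' RACE for accessions whose weak or oddly spliced products suggest a different ending.

Compare the two sets of clones, UTRs included, and accept a single reading frame only when both support it and no rival recurs. Resolve disagreements by sequencing the genomic locus and its upstream region, then put each confirmed form into pGADT7.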